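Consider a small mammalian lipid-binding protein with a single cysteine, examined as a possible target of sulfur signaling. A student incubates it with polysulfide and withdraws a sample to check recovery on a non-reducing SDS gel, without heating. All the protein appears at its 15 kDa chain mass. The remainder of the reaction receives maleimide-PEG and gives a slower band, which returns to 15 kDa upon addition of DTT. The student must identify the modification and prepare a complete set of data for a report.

Begin with the sample taken before labeling, because it shows what form the protein was in. A reversible PEG shift is ambiguous when polysulfide has produced covalent dimers, since labeling may cleave them into PEGylated monomers. Here the recovery sample contains only 15 kDa chains. There was no dimer to cleave, and a lone cysteine cannot make an intramolecular bridge. The conventional interpretation holds: the result supports a persulfide or a longer sulfur chain.

The data for the report can be assembled by the ordinary procedure.

1. Incubate 20 µM protein at pH 8 for 15 minutes at 30 °C. Use 1 mM DTT for the reduced reference, 5 mM CuCl₂ for the oxidized reference, and 0.5 mM polysulfide for the test. Process a cysteine-free variant alongside to check labeling specificity.
2. Make three aliquots of each reaction. Keep the first unlabeled, add 1–5 mM maleimide-PEG to the second, and add the same reagent followed by excess DTT to the third. The label must exceed any thiol carried over from pretreatment.
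3. Separate the unboiled aliquots in adjacent lanes under non-reducing conditions.
4. Record crosslinking in each unlabeled lane as dimer intensity/(dimer intensity + monomer intensity). For the student's treated sample, this is effectively zero.
5. Compare the labeled lanes. PEG on an unmodified thiol stays attached in DTT, whereas PEG attached through added sulfur is released. Any copper-induced dimer that survives labeling but separates in DTT is consistent with a disulfide.
6. Obtain intact masses with and without iodoacetamide, covering both monomer and dimer ranges. Allow 32 Da per added sulfur and 57 Da per alkylation. A trapped persulfide is thus 89 Da heavier than the unmodified protein, and a chain with two extra sulfurs is 121 Da heavier.

The masses refine the number of sulfur atoms. The gels already justify reporting a sulfur-modified monomer.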